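A patch of Pichia yeast can stain fully for a secreted protein without any methanol, the inducer supposedly needed to make it. Probably the promoter is slightly active, protein collects on the test membrane for hours, and the stain saturates. In general, a small output from an "off" system becomes large when something accumulates it.

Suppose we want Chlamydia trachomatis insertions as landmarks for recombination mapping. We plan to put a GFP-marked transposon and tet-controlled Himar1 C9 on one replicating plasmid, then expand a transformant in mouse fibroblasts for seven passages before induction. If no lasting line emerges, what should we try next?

This plan also gives an uninduced gene time to leave its mark.

| Yeast | Chlamydia |
|---|---|
| No methanol | No tet inducer |
| Slight secretion | Stray transposition |
| Protein builds up | Losses of donors and cells compound |

Premature transposition is the probable, though unmeasured, reason that C9 fails in this host. Blaming DNA delivery would send us through more futile transformations. And while a better negative control helps the yeast assay, a dying strain needs a different construct.

Choose the most active enzyme that survives the whole expansion. In Chlamydia, start with E137K, keeping glutamine at position 131, under both tet and theophylline riboswitch control. Adding the riboswitch to C9 isn't enough, as those lines can vanish within about four to six passages. Follow the new line under selection beside empty vector for all seven passages, and then induce.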